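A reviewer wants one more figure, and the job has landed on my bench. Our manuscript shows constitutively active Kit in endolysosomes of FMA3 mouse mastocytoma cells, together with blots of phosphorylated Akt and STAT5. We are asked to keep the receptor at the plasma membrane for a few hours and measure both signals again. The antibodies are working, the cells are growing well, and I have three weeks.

The standard answer would be to add a clathrin inhibitor and show that transferrin stays out, but that would not tell me whether Kit was still there. Denied coated pits, the mutant receptor seems to be taken up through rafts and degraded within about three hours. I could end up presenting receptor loss as evidence about location. PKC412 would keep Kit at the surface, but would also silence the signals I have to measure.

So I will block raft uptake at the same time. This has not been widely validated and other groups report mixed outcomes, which makes week one a test in our own cells.

I need Pitstop 2 in DMSO and a new DMSO stock of filipin, kept dark. I will split the cells into imaging and lysis sets, each with a solvent control, each drug separately and a combined treatment. Final concentrations are 50 µM Pitstop 2 and 1 µg/mL filipin, present from the start of a three-hour incubation at 37 °C.

Imaging samples get 4% paraformaldehyde for 20 minutes, followed by permeabilisation and antibodies to Kit and transferrin receptor. Lysates get probed for those two receptors and p85, on a gel that resolves the 160 kDa mature Kit from the 145 kDa immature form.

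Everything hangs on the upper band. Once divided by p85, it should fall below the solvent control with Pitstop 2 and remain near it with both drugs. The doubly treated cells must also show Kit at their perimeter. Should the band still fade, I will adjust the filipin dose, check that membranes remain intact and look into sequestration by serum.

Only then will I normalise phospho-Akt and phospho-STAT5 to their totals, with filipin alone controlling for cholesterol disruption. I predict lower Akt phosphorylation and unchanged STAT5, but that remains to be measured.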